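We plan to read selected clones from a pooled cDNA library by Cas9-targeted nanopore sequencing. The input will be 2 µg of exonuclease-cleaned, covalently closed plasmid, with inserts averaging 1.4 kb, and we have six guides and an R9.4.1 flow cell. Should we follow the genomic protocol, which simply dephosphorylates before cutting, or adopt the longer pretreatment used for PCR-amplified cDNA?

You would be trusting one treatment to silence a great many unwanted molecules, and in such a crowd even slight surviving reactivity can add up. That happens with PCR-amplified cDNA. Phosphatase leaves its numerous 3′ hydroxyls in place, these probably pick up adapters by one strand, and over half the pores end up showing adapter.

That route needs free DNA ends, however. Your inserts are short, but they sit within closed circles, and the exonuclease removes linear fragments. An unwanted clone offers the ligase nothing to join. Essentially all the ends in your tube will be those that Cas9 makes.

Use the genomic pretreatment. Dephosphorylate, heat-inactivate the phosphatase and go on to cutting with your six guides.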